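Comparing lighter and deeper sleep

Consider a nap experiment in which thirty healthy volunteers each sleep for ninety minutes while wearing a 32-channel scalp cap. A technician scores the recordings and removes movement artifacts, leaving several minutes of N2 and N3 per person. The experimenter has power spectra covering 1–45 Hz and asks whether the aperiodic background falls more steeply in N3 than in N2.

A straight-line fit can mislead when the spectrum has a bend that moves between conditions. This is a concern in intracranial sleep recordings, where the bend, or knee, drops in N3 and steepens the line while the exponent beyond it hardly changes. For those data, knee frequency is the appropriate primary outcome.

The present recordings come from the scalp and include only N2 and N3. Here a straight line generally describes the background better, and an extra knee parameter is likely to be poorly constrained. The conventional analysis is therefore suitable.

Fit log10 P(f) = b − χ·log10 f to each channel and stage, where b is the offset and χ is the exponent. Model oscillatory peaks separately so that spindles do not pull on the line, and inspect the residuals as for any fit. Average χ over a prespecified set of channels to obtain one value per volunteer per stage. Then run a paired test and report the mean difference with its confidence interval. A larger χ in N3 can be reported as a steeper aperiodic spectrum.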